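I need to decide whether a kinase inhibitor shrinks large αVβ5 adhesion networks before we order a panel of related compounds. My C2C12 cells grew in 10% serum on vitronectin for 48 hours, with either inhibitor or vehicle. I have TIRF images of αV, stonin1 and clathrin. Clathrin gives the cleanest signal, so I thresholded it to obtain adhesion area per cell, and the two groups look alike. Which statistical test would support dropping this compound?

**Best answer:** A quick test would call the inhibitor inactive when you may never have measured a network. Two days on vitronectin is too early, since large networks need around ten. They are also mostly clathrin-free, so your threshold reports plaques and pits.

First look in your vehicle images for interconnected structures containing both αV and stonin1. If they are rare, repeat on fibrillar collagen I, which yields networks within three days.

Combine cold collagen stock (3–4 mg/mL), 10× DMEM and 10× reconstitution buffer at 8:1:1, aiming for 26 mM bicarbonate, 20 mM HEPES and pH 7.4. Centrifuge for 3 minutes at 9,000 g and 4 °C, then smear a very thin film on chilled glass. After 5 minutes on ice and 30 at 37 °C in 5% CO₂, plate onto the wet film. Fix at 48–72 hours.

Compare αV- and stonin1-positive, paxillin-negative network area between treatments across independent cultures, keeping clathrin as a separate readout. Collagen's head start has not been quantified, so check both coatings daily in untreated cells before judging the compound.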